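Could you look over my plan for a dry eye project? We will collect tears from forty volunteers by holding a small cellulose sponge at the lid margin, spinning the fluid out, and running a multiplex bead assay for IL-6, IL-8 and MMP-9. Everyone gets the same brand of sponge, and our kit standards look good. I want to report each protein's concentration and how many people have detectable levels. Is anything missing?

Absorbents retain proteins selectively, so one sponge used consistently can still understate a target or make it undetectable. Kit standards never touch the sponge and cannot reveal this.

First collect tears by capillary, pooling if necessary to make several weak and strong samples. Split each equally among your candidate absorbents and a control without absorbent. Spin them identically and assay them on one plate. For each protein, calculate percentage recovery as 100 × absorbent concentration / control concentration. Choose a material with high, consistent recovery for each, using one throughout only if it passes for all three.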